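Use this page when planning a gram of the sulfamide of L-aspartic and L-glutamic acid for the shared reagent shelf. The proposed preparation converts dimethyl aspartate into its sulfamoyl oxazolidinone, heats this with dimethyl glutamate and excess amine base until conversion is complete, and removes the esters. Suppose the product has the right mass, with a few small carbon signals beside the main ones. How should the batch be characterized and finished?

1. Hold the batch before writing those signals off as an impurity. The oxazolidinone route can give this sulfamide as a mixture of diastereomers, which share a mass.
2. Make a reference from D-glutamate ester, in both protected and deprotected forms. Spike it into your product and run NMR or HPLC. Growth of the minor signals identifies the epimer, and separate signals show that the method resolves it.
3. Examine crude as well as purified material, because purification can change the ratio.
4. Confirm that the starting esters are enantiopure, then measure the ratio early in the heating, late in the heating and after deprotection. Epimerization by hot base is one possibility, alongside partly racemic esters, oxazolidinone preparation and deprotection. A rising fraction implicates the step where it rises, and a steady one points further back.
5. If enantiopure esters give a mixture, first try the sulfamoyl chloride route in steps 6 to 8. It gives one set of carbon signals after purification. The route change is probably why, which a side-by-side run from the same esters would settle. Copy it whole, since reagent and leaving group change along with base exposure.
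6. Reflux (S)-dimethyl aspartate hydrochloride (25.32 mmol) and sulfuryl chloride (84.40 mmol) in acetonitrile (13 mL), without base, for 24 hours. Isolate the crude chloride.
7. Mix the chloride (4.00 mmol) and (S)-dimethyl glutamate hydrochloride (4.39 mmol) in dichloromethane (30 mL). Cool in ice, add triethylamine (5.38 mmol) and stir for 30 minutes at room temperature. Wash and chromatograph.
8. Treat the ester (1.26 mmol) in THF (10 mL) with 1 M methanolic LiOH (10.0 mL) at room temperature. Acidify to pH 3, purify on C18 and crystallize the tetrasodium salt.
9. Repeat the spiked analysis, as a routine spectrum can overlook a little epimer. Shelve material from either route when a resolving method finds just one diastereomer.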